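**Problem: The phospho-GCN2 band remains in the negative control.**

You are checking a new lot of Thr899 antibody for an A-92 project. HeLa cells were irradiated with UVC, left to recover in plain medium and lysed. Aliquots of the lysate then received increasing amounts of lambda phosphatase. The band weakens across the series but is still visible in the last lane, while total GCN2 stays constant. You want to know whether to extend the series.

The reagent being titrated is a phosphatase added after lysis. A lingering Thr899 band can mislead when living cells receive A-92, which may block eIF2α phosphorylation while sparing autophosphorylation. Findings on that vary between labs, so check both readouts when you begin dosing cells.

Here, removing the phosphate is the whole aim, and the band is the right guide. Confirm that the buffer contains manganese and lacks phosphatase inhibitors, then add more enzyme or incubate longer. Loss of the band with total GCN2 unchanged shows that the antibody requires the phosphate.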